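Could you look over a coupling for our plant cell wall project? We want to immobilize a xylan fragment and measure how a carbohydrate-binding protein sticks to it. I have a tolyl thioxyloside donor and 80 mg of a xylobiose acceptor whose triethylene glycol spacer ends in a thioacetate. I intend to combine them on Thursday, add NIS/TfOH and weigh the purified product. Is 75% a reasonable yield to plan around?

In that order, you may get hardly any. Your spacer's thioacetate is probably a target for the promoter too, so let the donor exhaust the promoter first.

Cool the donor alone to −78 °C in dry dichloromethane with sieves. Add 3 equivalents of AgOTf, followed by exactly 1.0 of p-toluenesulfenyl chloride. Wait until the donor disappears by TLC before adding 0.9 equivalent of acceptor. Reach −20 °C over an hour, then quench with diisopropylethylamine.

About 70% is achievable, but precedent is slim. Budget 50% until a pilot gives product with the right mass and its thioacetate intact.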